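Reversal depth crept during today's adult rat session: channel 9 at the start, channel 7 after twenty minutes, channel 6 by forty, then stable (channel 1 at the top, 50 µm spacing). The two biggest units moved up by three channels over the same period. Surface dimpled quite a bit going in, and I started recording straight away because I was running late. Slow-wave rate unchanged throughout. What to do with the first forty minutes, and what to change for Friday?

The dimpled cortex almost certainly rebounded up the probe, since the reversal and units both moved 150 µm. Drop the first forty minutes from depth, amplitude and CSD analyses, and take channel depths from the stable period. Keep it for slow-wave rate and timing, using a channel well below the reversal, and for units only if they track cleanly after drift correction.

For Friday:

1. Open the dura at the entry point to reduce dimpling, and keep the surface moist.
2. Insert at about 1 to 2 µm per second, pausing if the surface dips.
3. Cover with agar and wait 45 minutes, recording so you can watch it settle.
4. Start once the reversal and units have held their channels for ten minutes. If running late, shorten the protocol and keep the wait.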